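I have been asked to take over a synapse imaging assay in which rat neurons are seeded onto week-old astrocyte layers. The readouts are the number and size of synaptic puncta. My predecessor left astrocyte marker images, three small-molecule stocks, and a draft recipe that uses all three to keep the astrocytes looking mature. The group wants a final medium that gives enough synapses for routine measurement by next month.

I must first test each compound by itself and judge it on the synapses. The marker images describe the supporting cells, and they cannot tell me how neurons will fare on them.

Malaria liver cultures are my warning here. A five-compound cocktail keeps hepatocytes differentiated but supports P. falciparum schizonts poorly, even though three of its ingredients are beneficial alone. I have no evidence that astrocyte cultures do the same, but I cannot assume that pooling my winners will work.

My plate will therefore hold base medium with solvent, the three single additions, and the draft recipe, all sharing one astrocyte preparation and one neuron batch. I will keep feeding schedules identical and continue treatment after seeding the neurons. Once synapses have had time to form, I will score their number and size separately, counting both cell types so that cell loss cannot mislead me.

After at least three independent preparations, I will adopt a mixture only if it does better than both the base and its best member. Otherwise, I will use the best simpler condition.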